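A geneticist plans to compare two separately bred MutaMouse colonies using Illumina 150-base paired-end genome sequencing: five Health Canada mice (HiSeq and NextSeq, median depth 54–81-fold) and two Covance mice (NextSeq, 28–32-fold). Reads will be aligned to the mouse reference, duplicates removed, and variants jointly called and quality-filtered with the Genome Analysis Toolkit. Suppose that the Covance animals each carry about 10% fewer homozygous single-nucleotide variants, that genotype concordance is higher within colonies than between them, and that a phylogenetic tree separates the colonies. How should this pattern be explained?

Depth is the obvious alternative explanation, because the colony with fewer variants was also sequenced about half as deeply. However, homozygous variants are the easiest kind to call, since nearly every read carries the alternative allele and a handful of good reads is usually enough. At 28–32-fold, very little uniquely mappable sequence falls below that level. Joint calling also helps, because sites discovered in the deeper samples are genotyped in the shallower ones. I would roughly expect a loss of a percent or two at most, concentrated in repeats and regions of extreme GC content. Losing 10% would require far poorer coverage than these medians suggest, or an unusually severe depth filter.

The instruments could also leave a signature, but their differences mainly affect marginal calls and are unlikely to alter one in ten homozygous genotypes. NextSeq was also used for both colonies, so platform is not completely confounded with origin.

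There is a ready biological mechanism of the right size. MutaMouse derives from a mixed BALB/c and DBA/2 background, and both strains differ from the C57BL/6 reference at millions of sites. Separately bred colonies can fix different ancestral segments or retain different amounts of heterozygosity, changing many genotypes at once. New mutations accumulate far too slowly to account for a gap this large.

The pattern is best explained as real genetic divergence between the colonies, most likely through founder effects, drift and inbreeding acting on ancestral variation. The concordance and the tree reflect the same divergence. Fewer homozygous variants means that the Covance mice carry the reference allele, in one or both copies, at more sites, and does not imply a lower mutation rate. You should find the differences clustered in long haplotype blocks with well-supported genotypes in both colonies, and the heterozygous counts will show whether Covance has retained more variation or fixed more reference-like segments.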